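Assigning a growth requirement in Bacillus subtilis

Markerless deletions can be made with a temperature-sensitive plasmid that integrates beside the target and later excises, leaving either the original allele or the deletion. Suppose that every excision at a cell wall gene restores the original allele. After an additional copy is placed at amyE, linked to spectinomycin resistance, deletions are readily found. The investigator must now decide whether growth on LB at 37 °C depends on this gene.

These observations leave the decision open. Excision takes place in mixed cultures subjected to temperature shifts, where a viable mutant may be lost. The additional copy may merely help it through the procedure.

The deciding experiment is to remove that copy from the deleted strain. First confirm that amyE holds the only intact gene. Transform with equal amounts of two linearized chloramphenicol-resistance amyE vectors, one empty and one bearing the gene, in separate tubes. Select on LB with chloramphenicol alone at 37 °C, and wait for late colonies. Screen for spectinomycin sensitivity, since cells with both resistances probably keep the gene. Verify its complete absence from candidate nulls by PCR and Southern blot, then compare confirmed replacements per microgram.

Comparable yields show dispensability under these conditions and deliver the mutant, whose growth can be measured and any defect complemented. Replacement by the gene-bearing vector alone supports essentiality. Exceptional nulls may carry suppressors and should be sequenced. Failure of both vectors is uninformative and calls for regulated depletion.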